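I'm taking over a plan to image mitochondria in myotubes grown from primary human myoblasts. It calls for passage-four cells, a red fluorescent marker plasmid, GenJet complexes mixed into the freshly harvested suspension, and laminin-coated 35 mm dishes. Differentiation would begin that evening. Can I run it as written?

I notice how little separates a major disturbance from the behaviour I need. Cells respond quickly to being uprooted, and their specialised functions can suffer. Tissue dissociated for sequencing turns on stress genes even in the cold, and those transcripts get mistaken for native expression.

Here I'd be detaching cells, surrounding them with polymer and expecting fusion. If it went poorly, I might write off a perfectly good donor culture.

In C2C12 cells, the GenJet suspension method gives poor differentiation and little expression, probably from stress, whereas attached transfection works. I can only suspect the same of human cells, so I'll pilot both beside an untransfected dish. If I'm right, the attached cells should fuse better and glow more brightly.

For that dish, I'll grow a 95% confluent layer and cover it with 200 µL serum-free DMEM. I'll add 2 µg DNA and 8 µL GenJet, premixed for 15 minutes in another 200 µL. After 20 minutes at 37°C, I'll add 2 mL growth medium, then start differentiation 3.5 hours later.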